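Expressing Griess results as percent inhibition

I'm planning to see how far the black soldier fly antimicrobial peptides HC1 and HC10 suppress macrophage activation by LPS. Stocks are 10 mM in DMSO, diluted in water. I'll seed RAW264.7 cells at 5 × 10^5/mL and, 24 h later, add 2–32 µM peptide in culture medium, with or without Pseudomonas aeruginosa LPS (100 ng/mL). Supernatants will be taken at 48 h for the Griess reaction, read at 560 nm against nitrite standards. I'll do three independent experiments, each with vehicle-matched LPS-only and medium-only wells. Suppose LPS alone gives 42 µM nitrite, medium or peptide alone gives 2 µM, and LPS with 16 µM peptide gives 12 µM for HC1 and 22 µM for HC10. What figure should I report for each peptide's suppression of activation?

We start by subtracting the 2 µM baseline, which leaves 40 µM of LPS-induced nitrite, falling to 10 µM with HC1 and 20 µM with HC10.

Could we simply have fewer working macrophages? The peptide-only wells can't tell us, because dead and resting cells both make little nitrite. But we would need to lose roughly half to three quarters of the cells to explain these drops. Cecropin-type insect peptides strongly favour anionic bacterial membranes over cholesterol-rich mammalian ones, and serum further blunts them, so that much killing at 16 µM is unlikely. A parallel viability reading would document this.

What else do our reagents do? DMSO can dampen nitric oxide production, but we have only 0.16% at this dose, and the LPS-only wells match it. The water used for dilution is matched too, and 16 µM peptide is unlikely to consume 20–30 µM nitrite or compete with the large excess of Griess reagent.

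Finally, cationic peptides can bind LPS in the medium, and we have a large molar excess over 100 ng/mL LPS. That may well be how they work. It still counts as preventing activation by LPS, although we couldn't claim a direct effect on macrophage signalling.

So we calculate (42 − 12)/40 and (42 − 22)/40, and report 75% inhibition for HC1 and 50% for HC10, described as inhibition of LPS-induced nitrite production at 16 µM peptide, added together with LPS and measured at 48 hours.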